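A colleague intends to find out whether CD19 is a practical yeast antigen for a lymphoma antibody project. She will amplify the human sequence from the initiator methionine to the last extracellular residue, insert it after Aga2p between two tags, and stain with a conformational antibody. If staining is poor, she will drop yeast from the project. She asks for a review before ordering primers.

Her primers would include the native signal peptide and 13 largely hydrophobic membrane-proximal residues. Keeping these sharply reduces both tag signals and leaves almost no conformational binding, and the membrane-proximal piece does harm even alone. She could therefore reject yeast over an avoidable loss. She should build versions with both, either and neither segment, comparing tags and antibody binding across three independent inductions. Removing both works best, although wild-type binding remains weak. I would approve the project with P20 to P278 as the intended parent and mutagenesis and sorting as the next step.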